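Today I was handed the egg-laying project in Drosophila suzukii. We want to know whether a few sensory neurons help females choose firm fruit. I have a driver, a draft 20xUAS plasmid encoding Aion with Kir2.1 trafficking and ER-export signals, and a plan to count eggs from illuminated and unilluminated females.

Each count will reflect both carrying the opsin and any activation of it. If carrying it already impairs females, my comparison will understate the neurons' role.

I'll start Aion at 5xUAS, which can silence in melanogaster larvae where 20xUAS disturbs baseline behavior. That isn't universal, and for KCR1 I'd follow the validated 20xUAS design. Neither choice is assured in this species, so I'll compare unlit, retinal-fed females with driver-only and effector-only controls. If they differ, I'll exclude stray light, apply 595 nm closing light and retest, then lower expression if the difference remains.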